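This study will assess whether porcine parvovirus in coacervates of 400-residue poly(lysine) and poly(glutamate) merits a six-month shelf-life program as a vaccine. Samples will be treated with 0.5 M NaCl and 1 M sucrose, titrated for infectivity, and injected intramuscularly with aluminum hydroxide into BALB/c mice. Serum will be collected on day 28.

The primary endpoint will be IgG raised by unheated material. This preparation elicits less IgG than the same nominal dose of free virus even without heating, so recovered infectivity cannot qualify it.

Four groups will receive coacervate-derived antigen, free antigen in buffer, free antigen in release solution, or polypeptides without antigen. Alum doses will be equal throughout, as will antigen doses where antigen is given. Residual droplets will be recorded by microscopy at injection concentration.

Serially diluted sera will be tested by ELISA against native antigen. For each free-antigen control, we will subtract its mean log10 titer from that of the coacervate group, then back-transform the difference and its 95% confidence limits to obtain a ratio of geometric means. We expect a detectable deficit against free antigen in buffer but assume no particular size. Conclusions will cover binding IgG only.

A deficit will prompt an alum adsorption assay. If release solution alone reduces adsorption or IgG, we will try exchanging it first, and otherwise we will try removing the polypeptides. The shelf-life program will begin only after a formulation has been selected on its antibody response.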